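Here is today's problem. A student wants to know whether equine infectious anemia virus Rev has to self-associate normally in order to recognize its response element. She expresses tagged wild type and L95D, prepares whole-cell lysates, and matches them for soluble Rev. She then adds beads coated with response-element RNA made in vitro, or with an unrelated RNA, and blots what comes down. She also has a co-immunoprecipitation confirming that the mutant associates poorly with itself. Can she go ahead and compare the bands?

If you rejected her experiment on seeing L95D, you would be throwing out a sound comparison. You are remembering export assays in intact cells. There, L95D fails to localize to the nucleus, so it looks dead even on RNAs that tolerate weak multimerization. For that job you would add a C-terminal SV40 nuclear localization signal or use E109K.

But where does her protein meet its RNA? They meet in a tube. She has broken the cells open and supplied equal amounts of soluble Rev, so no nuclear envelope stands in the way. Plain L95D will do.

She should analyze this like any pull-down. Keep the bands within the detector's linear range, subtract the unrelated-RNA signal, divide by input, and compare mutant with wild type across independent lysates. A dilution series will guard against saturated beads. If binding is preserved, as we would expect for this mutant, then normal self-association is unnecessary for recognition under her conditions. That answers the question she asked. Whether a particular transcript gets exported would be a separate experiment.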